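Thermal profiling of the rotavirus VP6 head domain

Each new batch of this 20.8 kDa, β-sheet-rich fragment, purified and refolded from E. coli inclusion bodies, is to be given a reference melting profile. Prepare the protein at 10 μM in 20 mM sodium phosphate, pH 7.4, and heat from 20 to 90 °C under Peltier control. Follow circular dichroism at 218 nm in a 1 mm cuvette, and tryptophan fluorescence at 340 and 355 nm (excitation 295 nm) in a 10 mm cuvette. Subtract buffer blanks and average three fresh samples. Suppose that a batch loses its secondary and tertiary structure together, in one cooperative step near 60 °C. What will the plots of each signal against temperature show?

I picture myself as this domain, at about 0.2 mg/ml, cut away from the rest of VP6. As I warm, my tryptophans are steadily quenched although I remain folded. Near 60 °C I open, exposing hydrophobic residues and sticky β-strands, and then spend many minutes colliding with equally exposed neighbours.

Will I still be a free chain when measured? Low salt helps keep us apart, but I have already formed inclusion bodies, and there is no denaturant to keep me soluble. Substantial aggregation seems likely. It could rebury my tryptophans, create intermolecular β-sheet, and scatter light, especially across the 10 mm cuvette.

I therefore expect a change near 60 °C, but probably not matching, clean sigmoids. The 218 nm signal may weaken only partly, or grow more negative, before fading if aggregates settle. Both fluorescence traces should slope downward, then show a break and possibly a hump or second drop, with the expected rise in the 355/340 ratio blunted. These extra features would not establish an intermediate.

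Before adopting a reference, I would record turbidity and CD detector voltage, cool and rescan, and repeat at lower concentration. If aggregation appears, I would report only an apparent transition temperature at a fixed concentration and heating rate.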